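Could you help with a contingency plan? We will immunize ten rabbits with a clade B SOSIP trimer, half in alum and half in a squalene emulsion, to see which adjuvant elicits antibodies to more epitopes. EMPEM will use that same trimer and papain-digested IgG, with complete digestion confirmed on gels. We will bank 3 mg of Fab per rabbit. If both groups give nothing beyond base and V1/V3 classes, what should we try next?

Most people would suspect leftover IgG of aggregating the complexes, but your gels will deal with that. I would look instead at the fact that every sample is read against the same target. A survey of mixed binders tends to report those that do best on the target offered, and minor ones probably get lost behind them. Running more samples that way doesn't remove the bias.

Your target is the immunogen, on which strain-specific antibodies, such as many against V1/V3, are at their strongest. The epitope counts could therefore be too low in either group, and you might dismiss both adjuvants as equally narrow when they aren't.

The next experiment is to put the banked Fabs on a related trimer that the rabbits never received. This can bring out responses that the matched trimer misses, notably at the fusion peptide and gp41 glycans. How often it does so isn't established.

Pick a stable, native-like clade B trimer that conserves those sites, and confirm serum binding by ELISA. For all ten rabbits, incubate 0.5–1 mg Fab with 15 µg trimer overnight, run size exclusion, and collect similar particle numbers. Repeat the matched complex in a separate tube to help distinguish a probe effect from sampling variation. Score epitopes and trimer disassembly by animal and probe, then compare the adjuvants on each probe and on the two lists merged.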